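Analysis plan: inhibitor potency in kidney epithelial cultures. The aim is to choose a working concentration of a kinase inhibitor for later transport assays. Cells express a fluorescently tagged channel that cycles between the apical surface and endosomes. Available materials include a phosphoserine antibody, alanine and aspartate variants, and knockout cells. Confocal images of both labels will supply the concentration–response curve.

Surface staining will not be the default endpoint, because the abundant surface channel may be unphosphorylated while the modified form passes briefly through endosomes. We will first test whether blocking recycling reveals tag-associated internal staining absent from identically treated alanine and knockout cells. If so, we will fit background-subtracted internal antibody/tag ratios against inhibitor concentration, noting that trapping might itself induce phosphorylation. The aspartate variant, if recognized on blots, will control for detection, since phosphatases cannot remove its epitope. Runs with stained mimic and blank untreated wild-type surfaces will remain eligible.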